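**Interpreting a negative result**

When a stimulus is sized for a sensitive target, a less sensitive one may give no response at all. A difference of degree then passes for a difference of kind.

Touch testing in rats illustrates this. Calibrated filaments are pressed against the skin until the animal withdraws, and a set for paws may end at 15 g. The chin of a feeding rat often needs more. Tested with that set alone, it could be called numb, although stiffer filaments produce a flinch.

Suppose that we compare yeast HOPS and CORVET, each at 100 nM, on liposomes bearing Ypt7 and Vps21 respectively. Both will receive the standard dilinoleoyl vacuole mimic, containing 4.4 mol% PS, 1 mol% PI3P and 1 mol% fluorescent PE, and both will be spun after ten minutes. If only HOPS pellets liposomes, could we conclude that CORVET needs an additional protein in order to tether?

Identical treatment looks fair, but its strength was chosen with only one contestant in mind. HOPS is the paw, CORVET the chin, and the PI3P content the stiffest filament in the box. The supposed result is what active CORVET would give, so it could launch a search for a partner that is not needed. HOPS shows only that the assay works.

Purified CORVET tethers Vps21-loaded liposomes efficiently when PI3P reaches about 10 mol%. Repeat the comparison at that level, dropping PC from 46.6 to 37.6 mol%, with buffer-only and Rab-free controls. Unlike a filament's force, PI3P also depends on its surroundings. Neither a palmitoyl-oleoyl version nor simple dilinoleoyl PC/PE supports tethering, even with high PI3P, so preserve the entire dilinoleoyl mixture when making the change.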